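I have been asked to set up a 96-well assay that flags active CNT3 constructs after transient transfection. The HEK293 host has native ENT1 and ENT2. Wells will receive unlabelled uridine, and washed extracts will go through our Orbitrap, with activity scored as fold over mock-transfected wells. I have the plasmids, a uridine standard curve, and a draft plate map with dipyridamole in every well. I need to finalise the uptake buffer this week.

I should start with 50 nM nitrobenzylthioinosine (NBMPR) and let a pilot plate decide whether dipyridamole belongs in the buffer. Accurate mass cannot separate added uridine from the identical molecule made by the cells. Blocking both ENTs may hold that pool inside the mock wells too. The mechanism is untested, but the practical risk is that controls rise faster than the transporter signal, costing me perhaps half my fold window.

The pilot will pair a known active construct with mock cells under three treatments: no inhibitor, 50 nM NBMPR, and 5 µM dipyridamole. Each gets matching wells without substrate. Higher blanks under an inhibitor would suggest retained cellular uridine.

I will pick the treatment with the greatest transfected/mock ratio after protein normalisation, even if another gives taller peaks. Blanks will stay unsubtracted, because removing a large share of a small control makes ratios erratic. Experience from one inducible line may not carry over to these plates, so my own good runs will set the pass mark. Changing substrate means repeating the pilot.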